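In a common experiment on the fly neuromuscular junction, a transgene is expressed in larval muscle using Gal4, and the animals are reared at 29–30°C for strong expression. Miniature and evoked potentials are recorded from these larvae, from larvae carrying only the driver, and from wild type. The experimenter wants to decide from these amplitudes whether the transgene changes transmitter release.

Judge the transgene against the driver control, and retest warm phenotypes at 25°C with expression verified. Evoked amplitude is approximately quantal size times quantal content. At 30°C, a driver alone can cut size to roughly two thirds, so compensation multiplies content by about 1.5. A transgene that blocks compensation returns content to the wild-type level. Demanding a difference from both controls therefore rejects a real hit. Heat combined with receptor impairment can also block compensation, hence the cooler repeat. These sizes rest on limited evidence, so measure your own driver against wild type.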